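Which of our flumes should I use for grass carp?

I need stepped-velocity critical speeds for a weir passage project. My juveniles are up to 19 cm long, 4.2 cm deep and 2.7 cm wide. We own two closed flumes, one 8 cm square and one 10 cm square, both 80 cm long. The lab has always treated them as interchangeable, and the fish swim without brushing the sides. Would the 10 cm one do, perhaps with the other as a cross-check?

Neither is wide enough for passage design. Your biggest carp has a frontal area of π × 4.2 × 2.7 / 4 = 8.9 cm², so it obstructs about 14% of one flume and 9% of the other. People will tell you that anything below 10% is fine, but expect to lose approaching a quarter of the speed you would get in a roomy section. The likely causes are faster water around the body and a restricted gait, neither of which requires touching a wall. Applying the solid-blocking correction recovers only a small part.

Your cross-check would be falsely reassuring, since both flumes can depress performance similarly.

Divide the fish's area by 0.02 and take the square root. Rounded up, that means building or borrowing a section 22 cm square. Keep the 80 cm length, which exceeds the four-body-length minimum.

If that is unaffordable, 14 cm gets you under 5%. Treat this as a cautious compromise, because direct evidence at that level is lacking. Verify it against a section near 2%, using similar-sized fish, separate calibrations, and the same increments and stopping rule.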